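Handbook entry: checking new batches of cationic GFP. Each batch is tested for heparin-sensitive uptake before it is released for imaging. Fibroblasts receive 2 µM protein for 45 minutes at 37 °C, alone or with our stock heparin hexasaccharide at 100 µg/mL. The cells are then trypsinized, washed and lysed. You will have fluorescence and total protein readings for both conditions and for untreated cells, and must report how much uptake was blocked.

The competitor is only six sugars long. Long heparin chains can aggregate excess protein and raise uptake at 37 °C, probably through endocytosis, but these fragments are too short to build such complexes. The usual calculation applies.

1. Divide fluorescence by total protein, because cell numbers vary between wells.
2. Subtract the untreated value, because cells fluoresce on their own.
3. Report percent inhibition as 100 × (1 − signal with fragment/signal without), because a decrease here reflects ordinary competition.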